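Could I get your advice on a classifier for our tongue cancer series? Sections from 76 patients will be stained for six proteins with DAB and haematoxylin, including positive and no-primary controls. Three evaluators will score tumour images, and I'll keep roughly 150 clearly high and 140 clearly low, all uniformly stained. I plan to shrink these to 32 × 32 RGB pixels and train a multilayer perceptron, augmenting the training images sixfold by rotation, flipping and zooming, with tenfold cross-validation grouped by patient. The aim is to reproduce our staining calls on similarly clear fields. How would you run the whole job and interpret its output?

My first thought is whether 32 × 32 pixels throws away too much. You lose cellular detail, but clearly high and clearly low uniform fields differ mainly in how brown they are, and averaging pixels preserves that. A small perceptron should manage, and grouping by patient stops it earning credit for recognising a familiar tumour.

I'd check the staining controls, photograph with fixed illumination and white balance, and settle consensus labels before training. Then I'd resize, scale pixels to 0–1 and assign patients to folds, balancing classes and proteins where possible. Augment only within each training set, and use one small hidden layer with weight decay, taking any tuning or early stopping data from the training patients. Pool the held-out predictions and report sensitivity, specificity and AUC, bootstrapping by patient for confidence intervals. Accuracy should be read against the roughly 52% you'd get by always calling high.

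I'd expect strong agreement with your evaluators. Read each output as the high or low call your panel would probably give a similarly clear field.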